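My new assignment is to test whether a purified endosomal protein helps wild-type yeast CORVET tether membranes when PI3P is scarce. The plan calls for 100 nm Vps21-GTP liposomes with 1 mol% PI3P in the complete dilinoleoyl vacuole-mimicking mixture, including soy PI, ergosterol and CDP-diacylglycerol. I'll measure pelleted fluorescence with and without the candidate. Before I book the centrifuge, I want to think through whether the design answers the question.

Low PI3P would worry me if I were deciding whether a CORVET preparation was active. The complex needs high PI3P and a suitable background for efficient tethering, so a borrowed HOPS recipe can give a false negative. For that job I'd use 10 mol% in the full dilinoleoyl mixture.

But my question is specifically about help when PI3P is scarce, and the right background is already in the plan. Raising PI3P would remove the very condition I'm meant to study. I should expect weak tethering from CORVET alone and treat it as my baseline.

I'll incubate 0.17 mM lipid, carrying one Vps21 per 1,000 lipids, with 100 nM CORVET for 10 minutes at 27 °C, with and without the candidate. Each condition gets replicates, buffer-only controls and Vps21-free controls. I'll also run the candidate without CORVET, in case it clusters liposomes by itself. A gain beyond those controls would show enhancement on these membranes, without predicting what happens in cells.

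I'm keeping PI3P at 1 mol% and going ahead as written.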